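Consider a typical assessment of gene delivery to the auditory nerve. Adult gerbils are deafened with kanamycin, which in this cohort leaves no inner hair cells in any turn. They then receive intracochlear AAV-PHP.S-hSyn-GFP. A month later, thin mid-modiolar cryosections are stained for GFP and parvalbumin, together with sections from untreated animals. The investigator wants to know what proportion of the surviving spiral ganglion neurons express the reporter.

Thin mid-modiolar sections sample the ganglion well but the inner hair cell row poorly. This matters when hair cells are present, because AAV-PHP.S can label most of them despite hSyn. Assessing specificity then calls for roughly 220 µm sections perpendicular to the modiolus.

These ears have no inner hair cells to label, so the existing cryosections are suitable. In each turn, count the parvalbumin-positive neurons and calculate the proportion that also contain GFP. Report neuronal density against the untreated controls alongside it, as usual.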